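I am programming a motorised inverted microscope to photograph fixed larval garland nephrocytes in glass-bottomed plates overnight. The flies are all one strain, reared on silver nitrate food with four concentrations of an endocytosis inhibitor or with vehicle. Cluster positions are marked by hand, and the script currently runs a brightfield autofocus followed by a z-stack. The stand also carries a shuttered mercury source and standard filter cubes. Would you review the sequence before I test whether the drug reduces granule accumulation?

Add a timed UV exposure at every position, between autofocus and the z-stack. Without it, silver deposits can remain a faint yellow, so even vehicle cells may look poorly loaded and a drug effect is obscured. UV browns the deposits permanently, probably by reducing silver compounds to metal.

Have the script wait for the mercury source to warm up, then focus in brightfield, insert the DAPI cube, open the shutter for about 10 seconds, close it and acquire the transmitted-light stack for merging. Run this in all wells, however empty the cells appear. Lock the objective, attenuator and fluorescence field diaphragm. Space the positions so that no cluster is irradiated twice, remembering that the illuminated patch can exceed the camera frame.

Your optics may need a different duration. In a spare vehicle well, take pictures at 0, 5, 10, 20 and 40 seconds of total exposure, and program the earliest time at which the colour levels off. Set the camera on those browned cells. Include a silver-free well, which should stay free of brown granules. The contrast gain is unmeasured, and intensity is not a validated measure of silver.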